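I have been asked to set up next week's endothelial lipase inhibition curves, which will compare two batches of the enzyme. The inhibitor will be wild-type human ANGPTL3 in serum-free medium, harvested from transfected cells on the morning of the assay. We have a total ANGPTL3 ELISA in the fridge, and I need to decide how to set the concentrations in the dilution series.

Will the ELISA tell me how much inhibitor I am adding? With healthy human serum it would read far too high, because the main form there is monomer, and inhibition in vitro takes trimers. For serum I would use one monoclonal for both capture and detection and measure ANGPTL3/8 too.

My material, though, is fresh wild-type culture medium, and cells secrete mostly trimer. Total concentration is an adequate dose measure. I will run the ELISA on the harvest, dilute from that value, and give both enzyme batches the same series.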